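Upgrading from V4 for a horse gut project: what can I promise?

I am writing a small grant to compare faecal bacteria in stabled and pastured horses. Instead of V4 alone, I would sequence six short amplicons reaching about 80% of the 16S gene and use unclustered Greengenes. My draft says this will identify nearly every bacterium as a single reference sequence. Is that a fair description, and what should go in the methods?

Change that sentence. A six-amplicon panel of that span singles out only about 40% of entries in the unclustered May 2013 Greengenes release, about twice what V4 does, even when the reads are perfect. The groups of indistinguishable entries become much smaller, which is a good reason to upgrade, but most entries still have company. This is probably because the database holds many near-identical sequences differing only in parts you do not read.

Put a figure for your own primers, read length and database in the grant. You can get it without a single sample.

First, prepare the references. Expand any entry with up to three ambiguous bases into its possible sequences, throw out entries with more, and keep one copy of each distinct sequence.

Second, run in silico PCR for every primer pair, with a limit of two mismatches per primer.

Third, reduce each product to the bases your reads will really cover. A difference beyond the end of a read cannot help you.

Fourth, put entries together when they are identical across all regions, and count the entries with no partner. Begin with one region and add the others in turn. Each addition costs a PCR and divides your reads further, so this also justifies your budget.

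For the horse samples, describe a joint reconstruction. Reads are assigned to regions by primer and matched to references, and abundances are fitted to all regions at once. Every resulting group is reported with its ambiguity, exp(−Σ p ln p), where the p values are the candidates' shares within that group and sum to one. Read it as the effective number of sequences still in contention.

Run the count before submitting, quote the percentage it gives, and promise a comparison of stabled and pastured horses by sequence group, with the remaining ambiguity stated.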